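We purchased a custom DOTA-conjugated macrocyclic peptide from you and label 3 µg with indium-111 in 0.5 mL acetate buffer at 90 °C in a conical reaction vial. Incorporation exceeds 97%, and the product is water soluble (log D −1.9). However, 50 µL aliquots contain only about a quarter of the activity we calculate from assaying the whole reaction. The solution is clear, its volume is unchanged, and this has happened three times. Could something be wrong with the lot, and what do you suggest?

Most likely the labeled peptide is sticking to the reaction vial, and incorporation above 97% makes a faulty lot unlikely. With only 3 µg present, untreated glass can keep most of the product, since hydrophobic residues can stick despite a negative log D. Your whole-vial assay includes that material, while the aliquots and purity test see only what is dissolved.

To check, transfer all the liquid to an identical vial and assay both. If roughly three quarters of the activity stays behind, it is on the wall. Release by 50% ethanol or acetonitrile containing 0.1% TFA points to peptide. Try a neutral DTPA rinse first, though, since release there suggests unchelated indium, in which case check that the reaction pH is 4 to 4.5. If the activity follows the liquid, mix well, check the pipette, and compare samples in matching containers and volumes, as indium-111 readings depend on both.

For the next labeling, we suggest a silanized glass vial or a low-binding polypropylene screw-cap tube, with 0.05% polysorbate 20 or 80 added before the peptide. Alternatively, try 10% ethanol. Using 10 to 15 µg of peptide should also reduce the fraction lost. The lower molar activity need not harm imaging, since modest carrier may occupy binding sites outside the target, but too much competes within it, so check uptake with your peptide. Use low-binding tips, and include polysorbate or 0.1% BSA in later dilutions, adding BSA only after cooling.

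Measure recovery again, aiming for over 90%, and recheck radiochemical purity. If recovery stays low, send us the lot number and readings so we can investigate.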